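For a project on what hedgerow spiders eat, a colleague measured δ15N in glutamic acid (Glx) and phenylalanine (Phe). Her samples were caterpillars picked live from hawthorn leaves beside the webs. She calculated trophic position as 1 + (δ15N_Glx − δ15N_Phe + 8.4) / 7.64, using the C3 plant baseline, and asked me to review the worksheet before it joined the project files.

A hasty spider correction would put these animals about 0.75 levels too high. That adjustment belongs where the analysed tissue comes from a spider, whose own step appears to add about 1.9‰ to the Glx−Phe difference instead of 7.6‰ and therefore needs its own term.

Her tissue came from leaf-eating caterpillars, so no spider step lies between the hawthorn and the sample. The ordinary enrichment applies, and her equation is correct as written. She can file the worksheet with the usual uncertainties for the measurements and constants.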